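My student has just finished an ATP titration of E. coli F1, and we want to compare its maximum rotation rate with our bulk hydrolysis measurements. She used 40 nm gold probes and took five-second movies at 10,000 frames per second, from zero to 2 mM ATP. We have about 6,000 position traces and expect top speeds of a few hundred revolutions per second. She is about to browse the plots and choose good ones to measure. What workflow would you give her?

I recommend running all the traces through a directional spectral analysis that both identifies rotors and reads their rates. Browsing favors open rings, which may be a small, slow minority of the working enzymes. That can cost roughly a fifth of Vmax with no warning from Km or the residuals, although the amount is uncertain and may depend on the setup. Nor should she simply unwrap angles for the messy traces, where false passages through the center erase turns.

Have her first drop doublets, judged by brightness or orbit radius, and traces that hop between probes. For everything else, zero-ATP movies included, she should calculate the two-sided power spectrum of x + iy. Label the side matching the motor's direction F and the other R. Subtracting them cancels nonrotational noise on average.

Next, she should score each probe as sum(F − R)/sum(F + R), from a drift cutoff to 5,000 Hz. The cutoff is the smaller of 10 Hz and 5% of the typical rate at that concentration. Where a probe pauses, she should fit a robust piecewise trend to its angle and retain the longest run above one-third of its top speed. A Gaussian fitted to F − R for that run has its center at the rate in revolutions per second.

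To begin with, accept probes scoring at least 0.15 over the movie and 0.2 during the run, provided the Gaussian accounts for at least 80% of the area of F − R. Blobs that qualify count fully. On a plot of score against apparent angular speed, zero-ATP probes should scatter symmetrically about zero, and ATP should add a single tail. Raise the thresholds until hardly any controls survive, and mirror them to estimate false acceptances. Then average at each concentration and fit the Michaelis-Menten equation.

Finally, take the probes with no more than 2% of points inside one-third of their fitted radius. Check that their angular and spectral rates agree, then compare their spectral rates with those of the other rotors. That shows how much choosing by eye would have mattered.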